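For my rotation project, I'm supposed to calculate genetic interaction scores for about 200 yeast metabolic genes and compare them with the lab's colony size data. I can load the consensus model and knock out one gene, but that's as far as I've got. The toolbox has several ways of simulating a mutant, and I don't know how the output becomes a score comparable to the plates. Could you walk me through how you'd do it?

I'd start with ordinary FBA and a multiplicative score. Divide each mutant's growth rate by wild type to get fitness, then subtract the product of the two single fitnesses from the double's. Singles of 0.9 and 0.8 predict 0.72, so a double of 0.5 scores -0.22. Negative means sicker than expected, and positive means healthier.

First match the model's medium and auxotrophies to your plates and strain. In COBRApy, run single_gene_deletion, set aside genes with fitness below about 0.01, and run double_gene_deletion on the rest. At most 19,900 pairs is manageable on a laptop, but try ten genes first. Delete genes rather than reactions so isoenzymes are handled properly, and count infeasible results as zero growth.

Score the colonies the same way after correcting for plate and edge effects, for example with SGAtools. Ask whether that's already been done, and exclude closely linked pairs if the doubles came from crosses.

Begin by calling predicted interactions beyond plus or minus 0.01, and experimental ones beyond 0.08 with p below 0.05. Compare precision and recall separately for each sign, varying the cutoffs. Expect most measured interactions to be missed, partly because the model lacks regulation.

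Afterwards, model unadapted mutants, which stay close to wild type. The toolbox offers MOMA, but its scores depend on each equation's arbitrary scale, since doubling the coefficients halves the flux. I'd use Minimization of Metabolites Balance (MiMBl), which you may need to code. It minimises summed absolute changes in each metabolite's total production, so scale cancels. It can find interactions FBA misses but may add false positives, so compare both with your plates. It is slower and depends on the wild-type reference, so try several equally optimal FBA solutions.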